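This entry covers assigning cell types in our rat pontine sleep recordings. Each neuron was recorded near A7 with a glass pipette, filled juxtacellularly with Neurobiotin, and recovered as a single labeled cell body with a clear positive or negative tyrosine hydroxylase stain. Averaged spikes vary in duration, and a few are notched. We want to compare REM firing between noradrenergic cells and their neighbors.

Most people would first group the cells by their staining, and here that is correct.

1. Match each recording to its filled neuron, because this ties the stain to the cell you recorded.
2. Count positive A7 cells as noradrenergic, whatever their waveform. Overlapping widths and missing notches mislead when identity must be inferred from spikes. In that case, onset-to-trough time divided by onset-to-zero-crossing time flags candidates above about 1.7. These cells were identified directly, so they need no screen.
3. Compare REM firing as planned, since it played no part in the grouping.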